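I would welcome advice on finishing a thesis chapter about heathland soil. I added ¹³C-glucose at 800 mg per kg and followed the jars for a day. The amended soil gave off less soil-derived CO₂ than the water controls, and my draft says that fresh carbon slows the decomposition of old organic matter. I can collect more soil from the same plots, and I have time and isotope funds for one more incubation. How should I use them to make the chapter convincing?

Your result shows that less native carbon was respired, which can happen without any slowing of decomposition. A community living on added sugar still needs nitrogen, and it may dismantle organic matter to get it. Gross nitrogen mineralisation can climb severalfold under those conditions. Spend the last run measuring that flux by ¹⁵N pool dilution while repeating the gas work. Net ammonium change will not serve, as uptake conceals production.

Choose water plus several glucose doses, such as 20, 200 and 800 mg per kg. Try the highest beforehand, and sample sooner if it leaves too little ammonium to analyse. Every replicate of every treatment then needs four equally moist jars.

Use the first jar for CO₂ concentration and ¹³C at 4 and 24 hours. Into the other three, mix the same amendment together with ¹⁵NH₄Cl at 99 atom% and about 3 mg N per kg. A generous nitrogen dose could blunt the effect you are seeking.

Harvest those three at 0, 4 and 24 hours. Each time, shake 10 g of soil for an hour in 50 mL of 1 M KCl and filter. Add MgO, collect the ammonium on acid traps for about three days, and measure its quantity and enrichment. Then calculate:

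Native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Here A is atom% ¹³C, M is ammonium-N per soil mass, E is its ¹⁵N atom% excess, and t is elapsed time. For constant M, substitute (M/t) × ln(E₀/Eₜ). Compare early and late rates and stop at a day, because the calculation requires steady rates and no recycling of label.

Present carbon and nitrogen priming separately, each as amended minus control. If both are negative, your draft gains support. If nitrogen priming is positive while carbon priming stays negative, replace the claim of slowing with a finding of decoupling. Faster breakdown would be plausible but unproven, since microbial turnover or a preference for nitrogen-rich compounds can also raise ammonium production. The pattern has not been widely tested, so either outcome is possible, and neither establishes long-term carbon storage.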